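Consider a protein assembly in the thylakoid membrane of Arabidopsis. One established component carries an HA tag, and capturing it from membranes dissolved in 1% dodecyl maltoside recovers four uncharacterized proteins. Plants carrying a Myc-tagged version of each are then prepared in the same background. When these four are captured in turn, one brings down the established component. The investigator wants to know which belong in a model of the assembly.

All four remain candidates. True subunits can co-precipitate in one direction only, so a failed reverse capture cannot exclude them.

Let native PAGE lead the decision. Solubilize crude membranes gently enough to give a sharp bait band, run the candidates alongside, and blot for both tags. Include untagged plants for each antibody, since anti-HA alone can produce a large band resembling a complex. Accept proteins that reproducibly co-migrate with the bait and specifically co-precipitate in either direction. Co-migration alone is provisional.

Detergent can remove one subunit while the others stay assembled. If a candidate lacks the band, blot for it and the bait across decreasing detergent concentrations before retagging or classifying it. A protein that still only co-precipitates is called associated. For doubtful cases, examine a mutant lacking a known subunit on native and denaturing blots, looking for loss of the candidate's band or reduced abundance.

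The complex must survive electrophoresis, and a tightly bound client may pass. Experience differs among laboratories, so first check the procedure on an established subunit.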